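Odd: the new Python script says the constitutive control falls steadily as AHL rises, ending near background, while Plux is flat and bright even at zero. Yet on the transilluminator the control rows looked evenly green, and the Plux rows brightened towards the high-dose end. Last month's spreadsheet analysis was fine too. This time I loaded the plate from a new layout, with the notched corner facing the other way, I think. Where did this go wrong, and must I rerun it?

The plate was almost certainly rotated 180 degrees relative to the script's map, and you shouldn't need to rerun it. Rotation reverses both rows and columns, so your control and Plux rows trade places and the doses run backwards. The "falling control" is really Plux read from high AHL to low, and the "flat Plux" is your constitutive control.

To confirm it, look at the raw export as a grid and find something asymmetric, such as the blanks or empty wells in the OD readings. If they sit diagonally opposite where your layout puts them, it's the rotation. If the raw grid matches the layout, the fault is in the script or its map, so check that it uses the new layout. Running last month's data through it with the old map is a worthwhile test either way.

For a rotated 96-well plate, remap A1 to H12, A2 to H11 and so on, which is `np.rot90(plate, 2)` on each 8 by 12 array. Apply it to both OD and fluorescence before subtracting blanks, leave the raw file untouched, and record the correction. I'd only rerun if you can't establish the well identities independently of the result you expected. Next time, mark A1 before pipetting and leave one corner well cell-free as an orientation check.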